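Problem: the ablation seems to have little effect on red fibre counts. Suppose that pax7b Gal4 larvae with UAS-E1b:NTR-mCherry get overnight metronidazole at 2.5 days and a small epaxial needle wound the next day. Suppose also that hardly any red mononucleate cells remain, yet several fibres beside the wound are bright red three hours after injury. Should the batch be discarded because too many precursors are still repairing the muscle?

The telling detail is that fibres are red within hours, in a fish with almost no precursors left. Rapid, short-lived fibre labelling is familiar at the bench when wounding follows ablation. It demonstrates neither survival nor lasting repair, and vehicle or unwounded fish will not reproduce it.

Follow those fibres to see whether they fade. A full series consists of 3D stacks of the same somites, with settings held steady, before wounding, at about two hours, and after one and two days. Without the first stack, already red superficial fibres can pass for new ones. Accept only lasting label gained after the first few hours, guided by vehicle timing. Report fading fibres separately, and give totals both ways because the gain in accuracy is unknown. If early label persists or occurs with vehicle, try imaging every ten minutes for real fusion before excluding it.

Judge the ablation by intact red mononucleate cells against vehicle, disregarding fast-moving phagocytes. If most are gone, keep the batch and score its precursor contribution at two days.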